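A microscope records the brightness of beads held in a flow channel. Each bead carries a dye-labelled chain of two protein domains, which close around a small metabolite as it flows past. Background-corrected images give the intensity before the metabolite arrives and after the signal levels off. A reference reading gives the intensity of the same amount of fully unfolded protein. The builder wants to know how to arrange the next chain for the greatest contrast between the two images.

Call the three intensities F0, Fsat and Fden. Quenching hides Fden − F0, and binding recovers a fraction r, so Fsat = F0 + r(Fden − F0). Hence Fsat/F0 = 1 + r(Fden/F0 − 1), whatever the detector. Extra quenching therefore pays only if binding releases it. A linker dye, helpful in some antibody sensors, may raise Fden/F0 yet cut r enough to lower contrast. Start with one N-terminal dye, followed by the more tryptophan-rich domain to favour contact quenching. That preference comes from one pair in solution, so compare both orders on your beads.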